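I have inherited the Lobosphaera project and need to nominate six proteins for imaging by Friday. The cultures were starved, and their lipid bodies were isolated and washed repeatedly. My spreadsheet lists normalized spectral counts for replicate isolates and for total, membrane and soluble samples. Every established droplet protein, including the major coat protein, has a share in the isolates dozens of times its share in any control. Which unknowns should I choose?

My first question is whether ratios can recognize real residents here. They can fail in crude isolates from harshly broken cells, where even an abundant coat protein may look unenriched. In that case I would admit proteins on abundance alone. But all my established residents stand far above every control, so that concern does not apply. I will use ordinary enrichment filtering, guided by those residents, and take six well-detected, reproducible unknowns that behave like them. Then I will see whether their fusions surround droplets stained for neutral lipid.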